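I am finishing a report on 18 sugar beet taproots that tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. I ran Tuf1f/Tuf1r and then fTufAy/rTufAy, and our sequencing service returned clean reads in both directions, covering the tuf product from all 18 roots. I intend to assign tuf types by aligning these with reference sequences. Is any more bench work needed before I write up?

No, you can go straight to the alignment. Extra bench work is called for when infected beets fail to amplify with the standard primers, in which case fusAF1/tufBR1 followed by fusAF2/tufBR1 usually recovers them. It is also needed when types rest on HpaII patterns alone, because tuf-d passes for tuf-b without a TaiI digest. You hold a clean sequence for every root, so no sample is missing, and you can read directly the differences that either enzyme would detect.

Trim the poor ends of the reads and assemble a consensus for each root. Align these with tuf-a, tuf-b1, tuf-b2 and tuf-d references, cutting longer references down to the fTufAy/rTufAy region. Inspect the chromatograms wherever the references differ, then assign the matching type. If you also have stamp sequences, look again at any tuf-d root whose genotype is not STOL, its expected partner.

In the report, say that all 18 roots were typed by sequencing the standard nested product.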